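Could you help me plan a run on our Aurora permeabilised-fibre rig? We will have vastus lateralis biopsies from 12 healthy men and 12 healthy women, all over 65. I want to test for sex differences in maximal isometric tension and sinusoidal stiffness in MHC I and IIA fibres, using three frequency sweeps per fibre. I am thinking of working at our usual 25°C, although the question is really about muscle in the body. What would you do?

I would measure at 37°C. Human MHC I and IIA fibres tolerate about three minutes of maximal isometric activation at that temperature when their ends are fixed, their first contraction is cool and length changes stay tiny. Your three sweeps take about two minutes. At 25°C you would have to assume that any sex difference carries over to body temperature.

1. Make activating solution at pCa 4.5, pH 7.0 and 175 mEq ionic strength. It contains BES at 20 mM, creatine phosphate at 15 mM, EGTA, ATP and phosphate at 5 mM each, dithiothreitol and free magnesium at 1 mM each, and creatine kinase.
2. Treat two sites on the fibre, 1–2 mm apart, with glutaraldehyde. Clip on those sites and mount at a sarcomere length of 2.65 µm.
3. With the bath at 15°C, pre-activate for 30 seconds (pCa 8, 0.5 mM EGTA). Activate the fibre, relax it and correct its length.
4. Bring it to 37°C over 1–2 minutes and re-zero the transducer. Pre-activate, activate and note the plateau tension.
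5. Run your three sweeps over 3–200 Hz, each lasting about 40 seconds, with oscillations of 0.05% of fibre length. Log tension on either side of every sweep.
6. Discard records with poor curve fits or a fall of more than 10% from the initial tension in that solution. Identify the MHC isoform by SDS-PAGE.

Please keep all of these steps, because IIA fibres can deteriorate when warm under other protocols. Reduced mechanical damage is one possible reason this version works, and copying it intact retains whichever procedural feature is responsible.

Your donors and measurements are the kind it works for, so expect around 95% usable fibres. Run both sexes at 37°C, with a small reserve for losses among slow and fast fibres alike.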